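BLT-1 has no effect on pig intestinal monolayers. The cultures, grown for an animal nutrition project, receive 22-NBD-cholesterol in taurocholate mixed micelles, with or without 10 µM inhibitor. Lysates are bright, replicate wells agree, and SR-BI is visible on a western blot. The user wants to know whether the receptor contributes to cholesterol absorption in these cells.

The usual first response is to add replicates, which cannot help if the probe misses the receptor. In micelle-fed Caco-2 cells, BLT-1 leaves NBD fluorescence essentially intact while lowering 21-methylpyrenyl-cholesterol uptake by more than 60%. Support is limited and reports conflict, so check this in pig cells.

1. Bring in the pyrene probe. Offer each probe at 5 µM for three hours in lipid mixtures with 2 or 5 mM taurocholate. A steep increase at 5 mM indicates carrier dependence.
2. Repeat the inhibitor test with both. Rinse with 2 mM taurocholate, dissolve in 0.5% SDS and read against lysate standards (pyrene 330/400 nm, NBD 470/530 nm).
3. Take a fall in pyrene alone as support for specific inhibition. If both fall, retest without SR-BI. If neither falls, verify inhibitor activity and receptor expression.
4. Set replication from the responsive tracer's effect and variance.

Keep NBD as a passive reference only after testing carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Both SR-BI deletion in mouse macrophages and high-dose ezetimibe in Caco-2 cells can reduce its uptake.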